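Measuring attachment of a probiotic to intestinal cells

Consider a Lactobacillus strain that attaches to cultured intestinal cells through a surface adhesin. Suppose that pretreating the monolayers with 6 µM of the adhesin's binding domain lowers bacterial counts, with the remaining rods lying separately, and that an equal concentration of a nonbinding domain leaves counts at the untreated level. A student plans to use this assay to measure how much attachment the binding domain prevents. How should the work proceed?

Begin by comparing both pretreatments with untreated cells, looking at the arrangement of the bacteria as well as their number. An adhesin's own domain is a suitable blocker when it lowers counts without clumps and a control domain has no effect. This assay meets all of those conditions.

A different blocker is called for when that check fails. On healthy human corneocytes, for instance, the binding domain of FnBPB gives no discernible block of an S. aureus strain that expresses FnBPB without ClfB, and clumps are said to form. There the result is inconclusive, and the domain of ClfB, which shares a ligand, is used instead. Nothing in the Lactobacillus assay calls for such a substitution.

Divide each batch of monolayers among no pretreatment, the binding domain and the control domain. Add equal bacterial inocula, include an adhesin-negative strain for background, wash all wells alike and count them blind. Calculate percentage inhibition as 100 × (1 − treated count/untreated count), and repeat with independent cultures. The student should keep the adhesin's own domain at 6 µM and proceed as planned.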